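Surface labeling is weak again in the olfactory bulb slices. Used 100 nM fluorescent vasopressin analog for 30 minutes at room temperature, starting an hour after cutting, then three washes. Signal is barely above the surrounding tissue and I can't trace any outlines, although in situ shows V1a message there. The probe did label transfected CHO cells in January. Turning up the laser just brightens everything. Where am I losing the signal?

Most likely I'm losing a small specific signal in background. Native V1a is far sparser than in transfected CHO cells, and since more laser brightens everything, I need better contrast. I'll compare unlabeled slices with 10, 30 and 100 nM probe, each with and without 1 to 10 µM Manning compound. Bright unlabeled tissue would call for a far-red dye, while binding that survives competition calls for less probe, 0.1% BSA and imaging below the damaged surface.

The receptors may also have left the surface. If my analog is an agonist, it can internalize at room temperature, so I'll try 60 to 90 minutes at 4 °C, with brief cold washes to limit dissociation. The bulb also has its own vasopressin neurons, so release during cutting could clear receptors during recovery. Better labeling in freshly cut slices would point that way, and I'd then recover them with a reversible antagonist such as SR49059 and wash it out thoroughly.

The probe could also have deteriorated since January. Retesting it on CHO cells costs no animals, so that comes first, and adding bacitracin and amastatin should help protect it in tissue.

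Lateral septum from the same brain makes a good positive control. If it labels and the bulb doesn't, the message may yield little local protein, and I'll switch to autoradiography with an iodinated V1a antagonist.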